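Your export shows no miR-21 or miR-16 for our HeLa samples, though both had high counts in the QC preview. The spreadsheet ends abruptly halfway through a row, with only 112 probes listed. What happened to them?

The file was almost certainly cut short, and miR-21 and miR-16 were in the part that was lost. A complete export wouldn't stop halfway through a row, and their high counts in the preview show that both were measured. You shouldn't need to rerun any samples.

An interrupted download or copy is the likeliest cause, so download it again to a local drive and open it once the transfer has finished. If the new copy stops at exactly the same place, the export itself probably failed while being written and needs regenerating from the raw data. Less often, a stray quotation mark or delimiter upsets the spreadsheet import. To check that, open the file in a text editor, if it is a CSV, and search for miR-21. If it's there, reimport with the correct delimiter and text qualifier settings.

I can't inspect the export from here, so if a fresh copy fails, ask whoever ran the samples for a new, unfiltered export and the zipped raw files. For an nCounter run, those are the RCC files, which you can load into nSolver yourself.

Before using the replacement, check that its probe count matches the panel, the controls are present, and both miRNAs agree with the preview. Redo any normalization based on the partial file, since it lacked two of your strongest signals.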